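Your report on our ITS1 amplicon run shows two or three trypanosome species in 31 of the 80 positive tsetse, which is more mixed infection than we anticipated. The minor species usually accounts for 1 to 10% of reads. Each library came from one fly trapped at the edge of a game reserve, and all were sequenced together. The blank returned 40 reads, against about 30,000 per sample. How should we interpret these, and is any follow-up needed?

Many are probably real, since flies near reserves feed repeatedly on infected wildlife, and deep sequencing finds minor species that gels miss. Your minor species have about 300 to 3,000 reads, well above the blank's 40. However, one blank can underestimate leakage between libraries, so calls near 1% are the least secure.

I'd do three checks:

1. Look at the indexing and plate layout. Index misassignment is much more likely without unique dual indexes. Be suspicious if minor species match the dominant species in neighbouring wells or libraries sharing an index.
2. Inspect the minor sequences. Closely related taxa or short, poor matches may be one species assigned two names.
3. Run species-specific PCRs on 10 to 15 original extracts spanning the 1 to 10% range, plus a few single-species flies. This is the deciding test. If they confirm, accept the mixtures. If only the higher ones do, raise your threshold and recount.

Report these as mixed detections, because DNA from whole flies or guts can come from the past week's blood meals as well as established infections. If your extracts included abdomens, use the head plus proboscis next time, where swallowed DNA seems to clear much sooner. Compare paired abdomens from a subset, since heads miss infections confined to the midgut and deep sequencing may still pick up some residue.

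Read percentages also aren't parasite proportions, since ITS1 copy number varies and shorter products, such as that of T. vivax, amplify preferentially. On the next run, include a single-species control to measure leakage directly.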